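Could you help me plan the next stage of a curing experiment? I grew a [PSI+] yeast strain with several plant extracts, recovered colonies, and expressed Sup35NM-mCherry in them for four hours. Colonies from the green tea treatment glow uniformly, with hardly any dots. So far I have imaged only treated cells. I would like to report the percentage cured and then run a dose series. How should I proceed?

Uniform glow arises when fluorescent molecules remain soluble. With Sup35NM-mCherry, these probably include cleaved fragments that cannot join aggregates, so colonies that are still [PSI+] usually look cured. Treat yours as undetermined and postpone the dose series.

Retest them with Sup35NM-GFP or Sup35NM-TagRFP-T. Give the untreated [PSI+] parent and a [psi-][pin-] strain that same construct and induction, then compare the fractions of cells with foci. Count a diffuse colony as cured only if the parent shows clear foci, and confirm the loss of SDS-resistant Sup35 on a semi-denaturing agarose gel.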